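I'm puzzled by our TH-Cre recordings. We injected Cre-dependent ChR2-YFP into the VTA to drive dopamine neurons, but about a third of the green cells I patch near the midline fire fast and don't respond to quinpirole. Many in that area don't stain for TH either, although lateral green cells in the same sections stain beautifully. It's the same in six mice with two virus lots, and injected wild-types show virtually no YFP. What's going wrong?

This is most likely the known poor specificity of TH-Cre in the midline VTA. Some GABA and glutamate neurons there transcribe enough from the Th promoter to drive recombination but make little TH protein. Your controls argue against viral leak or failed staining.

1. Fill recorded cells with biocytin, and check neighboring sections for Slc6a3, Gad1/2 and Slc17a6 RNA. Some genuine medial dopamine neurons also fire fast and ignore quinpirole, so physiology alone won't classify them.
2. Switch to heterozygous DAT-Cre, which is more specific but can underlabel medial cells with little DAT.
3. Until then, inject more laterally with 100 to 200 nl, and quantify TH overlap.

Recheck any light-evoked effects with dopamine antagonists before attributing them to dopamine.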